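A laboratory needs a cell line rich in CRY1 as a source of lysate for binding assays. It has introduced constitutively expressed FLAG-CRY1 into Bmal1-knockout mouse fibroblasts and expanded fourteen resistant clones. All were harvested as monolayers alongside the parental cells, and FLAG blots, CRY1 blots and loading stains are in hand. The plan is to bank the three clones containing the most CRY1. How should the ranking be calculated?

Begin with what determines the signal. At steady state, the amount of a protein equals its synthesis rate divided by its degradation rate constant. If s is native synthesis and k is that constant, parental cells contain s/k.

A transgene adds synthesis t, and may change the other terms to s′ and k′. Assuming that tagged and native protein decay alike:

Clone/parent = [(s′ + t)/s] × (k/k′).

In cells with an intact clock loop, added CRY1 inhibits CLOCK-BMAL1. Native Cry1 transcription drops, making s′ smaller. The PER proteins that protect CRY1 also drop, which may make k′ larger. The ratio can then fall below one in a working clone, and requiring extra protein would be a mistake.

These fibroblasts, however, lack BMAL1. There is no CLOCK-BMAL1 activity for the transgene to inhibit, so it cannot lower native CRY1 or PER by that route. Setting s′ ≈ s and k′ ≈ k gives:

Clone/parent ≈ 1 + t/s.

More transgene expression should give more protein, and the planned ranking is appropriate.

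1. Confirm a full-length band on the FLAG blot for each clone.
2. Choose a CRY1 exposure within the linear range, with equal lysate loaded and parental cells on the same membrane.
3. Subtract background, add the tagged and native CRY1 signals, and divide by the loading stain for that lane.
4. Divide each result by the corresponding parental value.
5. Repeat with fresh lysates from the leading clones, and bank the three that are consistently highest.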